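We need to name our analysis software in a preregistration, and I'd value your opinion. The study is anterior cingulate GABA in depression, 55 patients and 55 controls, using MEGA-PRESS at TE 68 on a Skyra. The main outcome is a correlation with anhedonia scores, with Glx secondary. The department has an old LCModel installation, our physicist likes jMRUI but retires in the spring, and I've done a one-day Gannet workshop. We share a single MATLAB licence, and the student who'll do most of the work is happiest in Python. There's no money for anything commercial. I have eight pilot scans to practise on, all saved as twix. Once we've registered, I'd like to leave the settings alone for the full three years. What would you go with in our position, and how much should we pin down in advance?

I'd use Gannet. It reads twix, is built for MEGA-PRESS, fits GABA+ and Glx, and has few settings to maintain once your physicist leaves. Occasional batches need little MATLAB time, and your student can do the statistics in Python.

Choose FSL-MRS instead if licence access is unreliable. It's Python and free for academic use, but needs a matched basis set and macromolecule model, so arrange those before spring. Osprey is better if you want basis fitting of edit-OFF Glx within an automated pipeline. If you compare programs, look at what the GABA component covers rather than picking the smallest residual. Without a macromolecule component, jMRUI's QUEST can look clean because it broadens GABA over both the macromolecules and a neighbouring feature at 3.2 ppm, probably inflating GABA+.

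Run all eight pilots through to tissue-corrected values, then register:

1. The exact Gannet, SPM and MATLAB versions, alignment method and line broadening (normally 3 Hz).

2. One primary measure. I'd use water-referenced, alpha-corrected GABA+ (alpha 0.5), with GABA+/Cr as a sensitivity check and difference-spectrum Glx as secondary. You'll need unsuppressed water and a T1 image every session.

3. Exclusions applied blind to group and scores, such as fit error above 12 to 15%, plus linewidth, drift and lipid criteria informed by the pilots.

4. The anhedonia scale, covariates and sample. I'd test within patients, since pooling can turn a group difference into a correlation.

5. A rule that any essential bug fix means reprocessing everyone and reporting the change.

Archive the code, and export twix after every session, because the scanner soon overwrites it.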